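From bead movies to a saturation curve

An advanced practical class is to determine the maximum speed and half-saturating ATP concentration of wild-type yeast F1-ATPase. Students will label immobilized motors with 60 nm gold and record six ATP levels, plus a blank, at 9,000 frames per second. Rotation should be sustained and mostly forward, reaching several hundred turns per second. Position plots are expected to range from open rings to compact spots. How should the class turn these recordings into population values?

Let each bead's power spectrum decide whether it is rotating and how fast, whatever its position plot looks like. For this enzyme with 60 nm gold, picking open rings by eye and timing their angles produces a maximum speed about 20% lower than the spectral procedure. A preference for slow beads is the probable main cause, although the speed estimators may also differ. Both procedures yield good Michaelis-Menten fits with similar half-saturating concentrations, so the curve offers no warning.

Many compact spots are real rotors. They cannot simply join the angle analysis, because noise carries their tracks across the center and turns go uncounted. Process the recordings with the following starting settings.

1. Track all beads in each field. Eliminate pairs, recognized by brightness or orbit radius, and tracks that move from one bead to another.
2. Combine the coordinates as z = x + iy and calculate the two-sided power spectrum. One side holds forward power, F, and the other holds reverse power, R.
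3. Measure directional bias as sum(F − R)/sum(F + R). End the sums at half the frame rate, here 4,500 Hz. To exclude drift, begin at 10 Hz, or at 5% of typical speed if that is lower.
4. Trim a pausing trace to its longest segment above one-third of its maximum speed.
5. Fit F − R with a Gaussian. The central frequency is the speed in revolutions per second.
6. Retain beads with a bias of at least 0.15 over the whole trace and 0.2 during spinning. The Gaussian must also account for at least 80% of the area under F − R.
7. Apply the same rules to the blank and to the reverse direction. These detections estimate false positives and show whether the bias thresholds need adjusting.

This procedure admits far more molecules and makes the maximum speed more precise. Pool the class's accepted beads at each concentration, fit their mean speeds to v = Vmax[ATP]/(Km + [ATP]), and report both constants as spectral estimates.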